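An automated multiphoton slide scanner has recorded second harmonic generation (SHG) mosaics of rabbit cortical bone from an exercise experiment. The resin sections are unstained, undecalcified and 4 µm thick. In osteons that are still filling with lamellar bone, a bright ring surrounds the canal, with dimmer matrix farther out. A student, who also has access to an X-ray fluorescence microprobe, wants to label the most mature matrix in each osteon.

Most people would first choose the brightest pixels, reasoning that densely packed fibrils give the most signal.

**1. Why does that choice fail?**

The ring is probably deep unmineralized osteoid, which should outshine mature bone in such sections despite having far fewer fibrils. Its collagen molecules appear to be ordered already, and mineral may weaken the signal from bone. Brightness would rank the two backwards.

**2. How should the student assign the labels?**

She should map calcium and phosphorus on the very section she scanned, since even the next section differs too much. After registering the images on osteocyte lacunae, she should label fully mineralized matrix as bone and the bordering band with SHG but little mineral as provisional deep osteoid. The gradient between them gets its own label.

**3. How can she check the expected ordering?**

The evidence is thin, so she should calculate (osteoid − background)/(bone − background) in each rabbit, using unsaturated neighboring regions of similar lamellar orientation. She should expect values above one.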